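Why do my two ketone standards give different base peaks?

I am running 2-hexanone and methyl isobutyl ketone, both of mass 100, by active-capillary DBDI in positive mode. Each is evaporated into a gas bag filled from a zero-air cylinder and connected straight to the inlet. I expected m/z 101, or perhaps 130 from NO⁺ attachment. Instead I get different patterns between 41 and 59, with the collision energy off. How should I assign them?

Best answer: Full scans of small ketones in very dry air can closely resemble collision-induced dissociation spectra of MH⁺. Proton transfer still operates, but the donor is m/z 29, probably N₂H⁺. Subtract nitrogen's proton affinity, 494 kJ/mol, from your ketones', about 840, and nearly 350 kJ/mol is released. That destroys almost all the 101. NO⁺ is present, but its adducts are a poor guide to the main peaks.

Assign your peaks as fragments of the protonated molecules. For 2-hexanone, expect 45 (C₂H₅O⁺) and 55 (C₄H₇⁺). Branched isomers can favour 59, 41 or 43, which would explain the difference.

Since this explanation rests on limited evidence, check it on your instrument. First scan a blank from m/z 10 and look for 29 alongside 30 and 32. Next, send about three quarters of the inlet flow through pure water and allow eight minutes or more. You should recover 101 and its hydrate at 119. Finally, fragment 101 in argon near 20 V and compare each isomer with its own dry spectrum.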